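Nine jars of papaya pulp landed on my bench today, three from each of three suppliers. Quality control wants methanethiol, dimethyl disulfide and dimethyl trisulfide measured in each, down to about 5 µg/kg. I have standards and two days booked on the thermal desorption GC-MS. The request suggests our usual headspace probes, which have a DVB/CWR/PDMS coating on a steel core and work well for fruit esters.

That carbon phase is tempting, but coating alone will not guarantee thiol recovery. With steel-cored probes I risk a false negative for methanethiol and possibly inflated polysulfides, perhaps through oxidation. Instead, each vial gets an SPME thin film plus one glass-jacketed PDMS bar in its headspace. I will give them 150 minutes at 40 °C without stirring and desorb them jointly. Findings elsewhere are mixed, so my first run is papaya with only methanethiol added, at 10 µg/kg. I want a clear thiol peak and no more polysulfide than in unspiked pulp.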